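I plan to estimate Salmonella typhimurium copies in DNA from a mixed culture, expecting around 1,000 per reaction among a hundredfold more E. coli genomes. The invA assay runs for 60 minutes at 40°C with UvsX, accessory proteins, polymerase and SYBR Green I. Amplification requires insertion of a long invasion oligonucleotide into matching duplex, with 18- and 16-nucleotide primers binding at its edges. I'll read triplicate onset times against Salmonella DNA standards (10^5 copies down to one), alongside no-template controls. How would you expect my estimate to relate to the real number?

Onset time should fall roughly linearly with the logarithm of starting copies, and 1,000 copies sits comfortably within your standards, well above the few-copy range where sampling makes onset erratic. So the question is whether the sample will behave like the standards despite carrying about 100,000 E. coli genomes.

Could such short primers at 40°C amplify something from E. coli? They will certainly find partial matches, but that alone achieves little. At 16 and 18 nucleotides, they are too short for UvsX to load efficiently and insert into duplex DNA. They rely on the long oligonucleotide opening the site first. A false product would need substantial homology to that oligonucleotide, with usable sites for both primers immediately alongside it. E. coli lacks invA, and that arrangement is very unlikely to occur by chance. An occasional misprimed extension would not sustain exponential amplification.

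Could the extra DNA slow the reaction or swamp the dye? At roughly 5 fg per genome, it totals only about 0.5 ng, much the same mass as your top Salmonella standard. That is too little to matter for either.

Since invA is a single-copy gene, the standards translate directly into genome equivalents. I would expect your estimate to be close to the real number, around 1,000 copies per reaction, with ordinary onset-time scatter of perhaps twofold and no appreciable bias from the E. coli.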